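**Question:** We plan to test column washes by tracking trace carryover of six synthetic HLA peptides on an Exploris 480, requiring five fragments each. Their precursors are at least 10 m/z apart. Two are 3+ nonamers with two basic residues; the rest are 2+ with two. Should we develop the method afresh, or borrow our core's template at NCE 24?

**Best answer:** Co-isolation is the usual worry, but your spacing prevents it.

The template gives unlike candidates one setting, which understates whichever lies furthest from its optimum. Stem-cell-derived lung cells suffer this way: given the supporting fibroblasts that primary cells need, they lose identity markers and seem a poor match. Your 3+ ions could likewise give weak signals, making a dirty column look clean.

Develop it afresh. When charge exceeds the count of Arg, Lys and His, the best HCD energy can be in the mid-teens, probably because an unheld proton eases cleavage. Needing five fragments doesn't keep it in the twenties, since several can already be abundant that low. Infuse the peptides, sweep NCE from 4 to 42 in steps of 2, and maximize the fifth strongest fragment, counting only those of at least three residues.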